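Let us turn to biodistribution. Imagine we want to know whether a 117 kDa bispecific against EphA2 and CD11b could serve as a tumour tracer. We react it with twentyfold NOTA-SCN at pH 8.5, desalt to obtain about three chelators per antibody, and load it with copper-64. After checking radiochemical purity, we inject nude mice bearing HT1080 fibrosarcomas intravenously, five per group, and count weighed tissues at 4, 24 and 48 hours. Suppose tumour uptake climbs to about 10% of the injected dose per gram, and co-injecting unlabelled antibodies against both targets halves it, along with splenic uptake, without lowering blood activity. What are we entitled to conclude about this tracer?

Let's ask what else differs between blocked and unblocked mice. If cold antibody had accelerated clearance, tumour uptake could halve merely through reduced delivery. But blood activity hasn't fallen, so that explanation fails. If freeing tracer from the spleen raises blood levels, we actually underestimate the specific component.

Could we be counting leaky vessels or released copper? Both may contribute to the residual uptake, but copper-NOTA is fairly stable, and neither signal should be displaced by cold antibodies. Competition for Fc receptors could affect the spleen if the tracer has an Fc, but is unlikely to explain half the tumour signal.

What we cannot separate is the two arms, because we blocked them together. EphA2 on tumour cells and CD11b on infiltrating myeloid cells could each supply the displaceable signal, while the splenic drop fits CD11b binding.

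So we can conclude that the tracer reaches about 10% of the injected dose per gram in HT1080 tumours, with roughly half or more attributable to saturable, target-mediated binding. That makes it a credible tumour tracer candidate in this model, with on-target splenic background. To claim that both arms contribute, or that bispecificity helps, we need single-target blocks and monospecific comparators.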